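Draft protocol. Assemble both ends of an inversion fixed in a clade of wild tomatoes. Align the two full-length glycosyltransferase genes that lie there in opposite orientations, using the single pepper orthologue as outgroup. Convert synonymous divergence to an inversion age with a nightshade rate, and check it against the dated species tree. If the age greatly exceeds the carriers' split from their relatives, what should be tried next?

Comments. The method assumes that a structure was built in one go. When it could also be built in stages, dating its oldest component makes the final stage seem too early.

The component here is the gene pair. An inversion falling between earlier tandem duplicates would separate and oppose them, just as though staggered breaks had created them. Pepper would still have one copy if it diverged before the duplication. In flies this is too common to rule out by parsimony; in tomatoes it is a suspicion worth testing before anyone adjusts a good rate to force agreement.

1. Bound the inversion by the carriers' last common ancestor and their split from the closest uninverted species.
2. Examine that species. Adjacent copies, matched to the breakpoint genes in a gene tree, would strongly indicate that duplication came first.
3. Compare the junctions for shared noncoding DNA and truncated genes, which favour a simultaneous origin.
4. Unless both structure and timing support that origin, report the species bounds, and list copy divergence separately as an approximate upper limit.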